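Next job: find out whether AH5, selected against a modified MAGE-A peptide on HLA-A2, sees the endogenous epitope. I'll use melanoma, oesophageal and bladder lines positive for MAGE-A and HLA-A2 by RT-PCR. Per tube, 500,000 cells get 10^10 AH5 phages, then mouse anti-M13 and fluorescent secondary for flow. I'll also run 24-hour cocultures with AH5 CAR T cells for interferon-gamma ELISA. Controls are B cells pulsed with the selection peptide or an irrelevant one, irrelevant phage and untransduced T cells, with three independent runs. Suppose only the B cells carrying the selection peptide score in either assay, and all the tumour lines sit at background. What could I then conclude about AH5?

The obvious reading is that AH5 recognises the modified peptide on HLA-A2 but misses whatever these tumours naturally display. The pulsed B cells show that both the phage stain and the CAR work, and the irrelevant controls show that the signal depends on the peptide. The negative coculture carries most weight, since T cells can respond to antigen levels too low for flow cytometry.

Could the tumours simply be unable to present antigen? RT-PCR does not establish surface HLA-A2, and pulsing bypasses processing, so loss of TAP or beta-2 microglobulin could make an individual line falsely negative. To explain the whole result, though, every one of these unrelated melanoma, oesophageal and bladder lines would need a defect severe enough to silence the more sensitive assay. Partial reductions are common, but near-complete failure throughout the panel is unlikely. Faulty machinery is therefore a poor explanation for a uniform negative across three runs.

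The straightforward reading holds. AH5 binds the selection complex and can activate T cells against it, but shows no detectable recognition of the endogenous epitope on these lines. That conclusion applies whether AH5 needs the modified residue or the native peptide is displayed too sparsely, which these assays do not distinguish. AH5 should not go forward as a tumour-targeting CAR on this evidence.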